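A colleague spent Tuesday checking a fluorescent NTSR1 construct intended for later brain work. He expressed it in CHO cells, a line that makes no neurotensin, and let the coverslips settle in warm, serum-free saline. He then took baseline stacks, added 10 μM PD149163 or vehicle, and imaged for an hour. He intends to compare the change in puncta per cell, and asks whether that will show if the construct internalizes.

**Review**

The design is sound. Baselines become suspect in acute brain slices, where cutting probably releases stored neurotensin and draws receptors off the surface early. That is the reason for recovering such tissue in 1 μM SR48692 and withdrawing it at the microscope. Here, neither the cells nor the saline supply any ligand, so there is no peptide exposure to guard against. He should go ahead and subtract each cell's starting count, compare agonist with vehicle across independent cultures, and interpret a greater rise as agonist-driven uptake.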